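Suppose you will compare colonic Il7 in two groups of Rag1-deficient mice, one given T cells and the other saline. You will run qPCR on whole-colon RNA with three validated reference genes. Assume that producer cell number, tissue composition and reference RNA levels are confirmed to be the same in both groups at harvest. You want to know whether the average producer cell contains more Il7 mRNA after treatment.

Question 1. When can this kind of measurement mislead?

Answer. It can mislead when treatment reshapes the tissue. T-cell transfer can thin the colon and dim an Il7 reporter while raising Il7/β-actin, though labs disagree and such experiments need their own check.

Question 2. Does that concern apply here?

Answer. No. Producer number, composition and reference RNA are all unchanged, so normalized qPCR tracks average Il7 mRNA per producer.

Question 3. What should you calculate?

Answer. Subtract mean reference Ct from Il7 Ct, then subtract the saline group's average to obtain ΔΔCt. With efficiencies near 100%, report 2^(−ΔΔCt) as the fold change per producer.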